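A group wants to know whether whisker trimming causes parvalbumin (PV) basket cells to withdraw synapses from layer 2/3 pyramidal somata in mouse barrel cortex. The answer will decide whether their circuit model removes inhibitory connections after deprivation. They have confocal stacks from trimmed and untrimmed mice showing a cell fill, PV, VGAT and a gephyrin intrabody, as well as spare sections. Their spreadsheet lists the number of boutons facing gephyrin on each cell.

Inhibitory synapses on neocortical pyramidal somata do not all carry detectable gephyrin. Expect roughly 20–35% of verified synapses to lack it, and perhaps 60% of apposed PV boutons in confocal intrabody images, where some belong to neighbouring cells.

**1. Would a lower spreadsheet count justify removing connections from the model?**

It would not. That count reflects synapse number multiplied by the fraction showing gephyrin, so a change in gephyrin content could imitate withdrawal. It also favours large boutons. Because the fraction varies by cell and could change with trimming, a fixed correction cannot help. Counting all touching boutons would instead include bystanders.

**2. What should the group measure?**

They should first label the spare sections for the fill, PV, VGAT and GABA-A receptor α1, keeping gephyrin in a fifth channel. Without viewing gephyrin, they reconstruct each soma and identify every touching PV/VGAT bouton. They then vary the size cutoff, since a strict one selectively drops gephyrin-negative boutons.

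Next, they accept contacts with α1 between bouton and soma, choosing distance limits against shifted-channel controls because this confocal rule needs validation. Only then do they examine gephyrin through every plane and record it as detected or undetected. Each cell and animal gets three values: appositions, receptor-confirmed synapses and the gephyrin-positive fraction.

Fewer appositions and confirmed synapses would support withdrawal. Stable counts with a smaller positive fraction would point to altered gephyrin, which does not show that those synapses are silent.

**3. What should they verify before changing the model?**

Control somata should have around 100 appositions, or about 0.15 per µm². Nearby dendrites at the same depth should show strong gephyrin, and thresholds should never be adjusted to force full colocalisation. The underlying estimates rest on small samples, are not all specific to PV terminals, and are not reproduced everywhere. The group should therefore check some negative contacts from both conditions by array tomography or serial electron microscopy before treating the counts as absolute.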